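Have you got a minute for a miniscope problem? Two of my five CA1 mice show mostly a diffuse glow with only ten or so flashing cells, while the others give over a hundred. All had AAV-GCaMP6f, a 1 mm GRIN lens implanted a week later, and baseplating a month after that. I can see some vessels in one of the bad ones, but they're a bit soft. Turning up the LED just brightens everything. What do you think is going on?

My best bet is that the pyramidal layer is out of focus in those two mice, because either the baseplate or the lens is at the wrong height. Soft vessels fit that, and more LED power just brightens the out-of-focus fluorescence along with the cells.

Start with a full focus sweep in each awake mouse, since anaesthesia suppresses CA1 activity. Record a minute or two at each step and compare ΔF/F movies, which reveal cells hidden in the raw glow. Clean the lens top first, and run a good mouse on the same scope for comparison.

- If the image is still improving at the end of the range, the baseplate is probably wrong, often from cement shrinkage. Remove it, find the cells with the scope on a manipulator, and recement with the focus at midrange.
- If nothing sharpens at any height, suspect blood or debris under the lens. Give it another two or three weeks, as it often clears. Next time, irrigate until bleeding has completely stopped before implanting.
- If vessels sharpen but cells never appear below them, the lens may be too high or tilted, or the expression may be off target. Aim to remove the cortex and upper callosal fibres while sparing the alveus, leaving the lens face roughly 100 to 200 µm above the cell layer.
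- If you find sharp, bright cells that never flash, suspect overexpression or injured CA1. Dilute the virus to the low 10^12 vg/ml range and aspirate more gently.

CNMF-E may recover some extra cells, but it won't rescue a missing focal plane. If refocusing and waiting both fail, perfuse those mice and compare the lens position, expression and cell layer with a good animal when it finishes. Fix the head overnight with the lens still in place, so that its footprint stays clear enough to measure.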